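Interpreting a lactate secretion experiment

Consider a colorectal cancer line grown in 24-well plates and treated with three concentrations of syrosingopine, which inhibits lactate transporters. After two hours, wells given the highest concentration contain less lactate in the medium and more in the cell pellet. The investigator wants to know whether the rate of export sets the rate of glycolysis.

These readings cannot decide. Accumulating lactate can restore efflux, as in pancreatic lines, while losing 0.1 unit of intracellular pH (pHi) can itself cost a fifth of flux. Follow output and pHi for about 16 hours. At each dose, load cells with lactate, withdraw it, and calculate permeability as buffering capacity × initial rate of pHi rise ÷ ([H⁺]in[lactate]in). Sustained flux falling proportionally with permeability at constant pHi supports export limitation. Findings vary, so test your line: breast cancer and osteosarcoma output can stay depressed, and lactate itself slows mouse T-cell glycolysis.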